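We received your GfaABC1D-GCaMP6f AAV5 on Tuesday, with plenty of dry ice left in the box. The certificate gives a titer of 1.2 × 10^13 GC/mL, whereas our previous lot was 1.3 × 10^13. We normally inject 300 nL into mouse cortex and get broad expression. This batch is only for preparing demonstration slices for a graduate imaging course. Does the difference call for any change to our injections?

No, keep injecting 300 nL as usual. The new lot is only about 8% lower, giving 3.6 × 10^9 genome copies per injection instead of 3.9 × 10^9. That is within the variability of the titer measurement itself, and you are very unlikely to see it in the slices. The remaining dry ice means the shipment stayed properly frozen.

Store the virus at minus 80 °C, make single-use aliquots at the first thaw, and allow your usual expression time, typically two to three weeks.

For the course, have some 10 µM norepinephrine made up fresh in ACSF, so students get a clear astrocyte response even if spontaneous activity is sparse.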